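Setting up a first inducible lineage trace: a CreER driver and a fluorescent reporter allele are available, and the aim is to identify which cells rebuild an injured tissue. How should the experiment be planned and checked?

Label a defined population before injury, let the tamoxifen clear, then injure and ask whether the rebuilt tissue carries the label. Assuming mice, use animals with one copy each of the driver and reporter, and first confirm that the driver is expressed only in your candidate cells.

Pilot the induction in a few adults. A common start is tamoxifen at 75 mg/kg intraperitoneally, from a 20 mg/ml stock in corn oil, daily for three to five days. About a week later, co-stain for cell identity and measure both the fraction of target cells labelled and the fraction of labelled cells that are on target. Aim for high labelling to measure a population's contribution, or titrate down to isolated cells for clonal analysis. Wait at least two weeks before injury, preferably three or four, because residual tamoxifen can label cells that switch the driver on after damage.

Collect tissue just before injury, during peak proliferation and after repair, starting with about five animals per group and including both sexes. Run tamoxifen-treated uninjured animals for normal turnover, and oil-treated animals with and without injury for leak. The injured oil control matters most, since sensitive reporters such as Ai14 can recombine without tamoxifen. Tamoxifen-treated Cre-negative littermates reveal autofluorescence and help check whether CreER affects healing. House oil controls separately, as tamoxifen transfers between cage mates.

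Fix in 4% paraformaldehyde, cryosection, and stain for differentiated cell markers. An EdU pulse a few hours before collection shows whether labelled cells are dividing. Count blind on confocal sections, treating each animal as one replicate.

Compare the labelled fraction of regenerated cells with baseline. A steady fraction in a cell type supports self-renewal, dilution suggests an unlabelled source, and label in a new cell type suggests differentiation, provided none was there beforehand. Confirm a key result with a second driver, or ablate the labelled cells to test whether repair requires them.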